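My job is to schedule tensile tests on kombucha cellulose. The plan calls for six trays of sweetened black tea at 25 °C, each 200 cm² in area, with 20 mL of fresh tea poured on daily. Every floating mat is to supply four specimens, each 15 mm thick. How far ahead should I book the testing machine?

Any date assumes that daily growth adds up to one piece, yet we will be pouring liquid over something that is free to sink. When organisms build at a surface, drowning their earlier work can make them begin a disconnected layer.

In pure Komagataeibacter xylinus culture, even 1 mm a day does this, and our feed is exactly that depth. Kombucha's trapped gas might keep the mats up, so I only suspect the same outcome. But if it happens, total thickness will overstate usable thickness, and I could reach my booking with no specimens.

I'll hold off booking and first compare free mats with mats anchored from the start. That means fixing stainless mesh level at the initial tea surface, and feeding only after cellulose has grown into it. Openings near 1 mm suit the pure culture, where 0.2 mm fails to attach and 2 mm loses more at harvest. For tea, I'll try 1 mm and a size on either side. After two weeks I'll check attachment, peel the mats, note what stays on the mesh and cut them to look for sliding sheets. Then I'll set the date from the growth rate of trays that give one bonded mat.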